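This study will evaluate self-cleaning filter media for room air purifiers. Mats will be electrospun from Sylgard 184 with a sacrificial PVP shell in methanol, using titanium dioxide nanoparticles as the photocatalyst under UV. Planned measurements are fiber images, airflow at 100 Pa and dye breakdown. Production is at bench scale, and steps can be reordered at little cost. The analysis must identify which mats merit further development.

The primary endpoint will be airflow after complete washing, compared with several particle-free mats. Images with the shell on will not determine acceptance. When ZnO is carried in the shell, fibers appear sound, yet curing, UV and washing leave a nearly airtight film stripped of many particles. Titanium dioxide may behave similarly. Because reordering is cheap, we will spin plain shells, cure, wash, and only then try attaching the particles under UV. Only mats whose final airflow is comparable to the controls will advance to dye testing and a separate filtration test.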